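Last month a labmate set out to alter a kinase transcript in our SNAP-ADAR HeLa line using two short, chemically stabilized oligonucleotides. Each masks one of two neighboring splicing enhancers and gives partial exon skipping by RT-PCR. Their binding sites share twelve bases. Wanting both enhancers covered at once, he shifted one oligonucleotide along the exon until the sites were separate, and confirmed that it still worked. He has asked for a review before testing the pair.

His redesign is sensible, and he should proceed.

Moving an oligonucleotide because of overlap can be wasted effort when the reagents are short SNAP-ADAR editing guides. Those appear to bind briefly and leave a lasting base change, so two can use the same stretch of RNA in turn. With such guides, one would first mix the existing pair.

His oligonucleotides, however, act by masking enhancers. The editor in the cells plays no part, and an enhancer is masked only while something is bound to it. Two oligonucleotides cannot pair with the same twelve bases simultaneously, so covering both enhancers on one pre-mRNA calls for separate sites. The ordinary combination test applies.

1. Check that the two oligonucleotides are not appreciably complementary to each other, and that the shifted one has no obvious unintended targets.
2. Transfect the pair over a small dose range, beginning with the concentrations that worked individually.
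3. Run each singly alongside, making up the total dose with a nontargeting oligonucleotide of the same chemistry. Include mock-transfected and nontargeting-only wells to establish baseline splicing.
4. Collect RNA at the established time, and note any toxicity that could distort the comparison.
5. Perform RT-PCR with primers in the flanking exons, keeping amplification below saturation. Calculate skipping as skipped/(skipped + included), using molar amounts so that the longer product is not overcounted.
6. Sequence the shorter product to confirm the expected junction, and repeat the comparison in independent transfections.

He should also test the better single oligonucleotide at the full combined dose. If the pair gives more skipping without more toxicity, he should adopt it. Otherwise, the single reagent is the simpler choice.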